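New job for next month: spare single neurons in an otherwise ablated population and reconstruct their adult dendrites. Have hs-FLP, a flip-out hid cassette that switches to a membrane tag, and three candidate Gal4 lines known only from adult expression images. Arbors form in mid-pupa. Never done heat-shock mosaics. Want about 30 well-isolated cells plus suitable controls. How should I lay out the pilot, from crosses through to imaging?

First find out when each Gal4 turns on and how fast it removes cells. Competitors must be gone before arbors form, and spared cells must flip before hid is expressed, neither of which adult images can tell you. Removal by hid can take days in pupae, and lingering neighbors may still restrain your spared cell.

- Cross each driver to UAS-mCD8::GFP and dissect wandering larvae and pupae at 24, 48 and 72 hours. Favor specific expression starting roughly a day and a half or more before arbor growth and persisting into adulthood.
- Meanwhile, cross hs-FLP; cassette virgins to each driver at 25°C, transferring parents daily. Without heat shock, check viability and leaky labeling.
- The lag varies, so image a membrane marker, ideally Gal4-independent, at the start, middle and end of arbor growth. Normalize to a neuropil counterstain and compare with stage-matched unablated brains. Choose the driver that leaves least signal then, with neuropil layers intact.
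- Before driver onset, try 5, 15 and 30 minutes in a 37°C water bath, with the larvae below the waterline. Shocking after the neurons' last division avoids labeled sibling clusters.
- Screen about ten adults per condition, aiming for one cell per population in a third to half of samples. Thirty cells will then take roughly 60 to 100 animals.
- For controls, collect 30 cells using a neutral stop cassette, matching driver, heat shock, sex and age.
- Stain for the tag, mount with spacers, take 40x or 63x confocal stacks at 0.3 to 0.5 µm steps, and trace blind in Fiji's SNT.

If expression starts too early, add tub-Gal80ts and shift from 18°C to 29°C after flipping, allowing for its slow release. If it starts too late, change drivers. Begin building stocks now, since each generation takes nearly two weeks.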